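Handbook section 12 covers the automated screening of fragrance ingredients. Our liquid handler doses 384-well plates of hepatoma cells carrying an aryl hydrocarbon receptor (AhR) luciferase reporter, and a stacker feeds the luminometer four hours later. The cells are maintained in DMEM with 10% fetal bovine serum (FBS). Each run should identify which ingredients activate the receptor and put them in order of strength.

1. Program a gentle rinse, then dose in warm PBS. Even dark-stored DMEM can raise reporter signal a few hundredfold, masking hits, and FBS dampens this erratically.
2. Divide readings by the mean of solvent-matched PBS wells, so the baseline matches. Check attachment, because cells can loosen.
3. Retest hits in pure adult human serum and report both rankings, because the order can reverse.
4. Compare vehicle in all these fluids across several days, with and without the antagonist CH-223191 (10 µM), because the evidence is limited. Look for low, steady signals that it barely reduces.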